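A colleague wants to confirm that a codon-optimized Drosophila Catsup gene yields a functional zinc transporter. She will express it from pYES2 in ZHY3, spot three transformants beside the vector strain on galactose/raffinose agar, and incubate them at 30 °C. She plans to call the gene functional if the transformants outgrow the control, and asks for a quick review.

Most people would start by looking for improved growth, which suits plasma membrane ZIPs on low-zinc medium. Catsup, however, releases zinc from organelles, creating a cytosolic excess that slows even ZHY3. Her criterion would reject a working gene.

She should add two induction plates, one with 20 µM of the chelator TPEN and one with 3 mM ZnCl₂, keeping empty vector on both. The transformants must grow better on TPEN than they do without it, regardless of any harm to the control. I recommend replacing her criterion with that rescue plus selective worsening by zinc, reported as consistent with zinc transport into the cytosol.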